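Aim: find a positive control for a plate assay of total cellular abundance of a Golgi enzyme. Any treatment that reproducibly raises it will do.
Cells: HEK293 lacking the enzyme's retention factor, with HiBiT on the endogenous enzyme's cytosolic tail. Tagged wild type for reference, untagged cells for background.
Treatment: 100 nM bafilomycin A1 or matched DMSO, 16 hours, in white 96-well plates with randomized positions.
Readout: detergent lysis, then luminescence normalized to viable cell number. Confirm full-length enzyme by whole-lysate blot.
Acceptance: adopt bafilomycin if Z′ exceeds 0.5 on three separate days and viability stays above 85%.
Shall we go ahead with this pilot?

Without its retention factor, the enzyme is likely to escape the Golgi and be degraded in lysosomes, so blocking acidification with bafilomycin is a sensible way to make it accumulate. The rescued protein may sit in endosomes and lysosomes instead of the Golgi. That would matter if you wanted restored localization or function, but for total cellular abundance all those pools legitimately count.

They do need to be comparably visible. A cytosolic tail can become enclosed within the internal vesicles of an endosome, hiding HiBiT in an intact cell, but detergent lysis opens those membranes and brings the pools into a common buffer. Tagged molecules also need not all be whole enzyme, since cleavage could leave a luminescent stub. Your whole-lysate blot addresses that by asking whether the full-length form rises. If the enzyme is mostly lost by secretion, bafilomycin may do little, and the pilot will reveal that as a weak response.

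Treated and control wells may not hold equivalent cells after 16 hours, because bafilomycin can slow growth or cause toxicity. Normalizing to viable cell number and requiring viability above 85% cover that adequately for this purpose. Randomized positions keep edge effects from tracking treatment, matched DMSO covers the solvent, and untagged cells establish the background. The tagged wild type shows how large the recovery is, although a useful control need not reach that level.

Bafilomycin will alter many other proteins too, but you have said that any reproducible increase will serve, so its lack of specificity costs you nothing. What remains uncertain is whether the increase is large and steady enough relative to the scatter between wells. Requiring Z′ above 0.5 on three separate days tests exactly that, and optimizing dose or timing beforehand would only delay finding out whether this ordinary condition already works.

Yes, go ahead with the pilot as designed, and adopt bafilomycin if it meets your criteria.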